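**Guide placement for RNA demethylation**

An electrophysiologist would naturally assume that adult depth landmarks suit two-week-old rat cortex, whose layers are already of similar thickness. Yet slow waves reverse polarity much deeper in the young, because a deep current source dominates.

Likewise, a microscopist might keep old brightness norms after adopting a faster calcium indicator. Its peaks can be much smaller, probably in part because signals build up less, so healthy animals seem impaired. Each expectation preserves a property that the new subject lacks.

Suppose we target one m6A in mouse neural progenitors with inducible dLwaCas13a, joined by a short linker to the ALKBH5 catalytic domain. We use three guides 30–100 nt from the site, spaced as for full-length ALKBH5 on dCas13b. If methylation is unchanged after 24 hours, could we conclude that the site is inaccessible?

Here the dCas13b editor is the adult cortex or older indicator, and its long reach is the property wrongly preserved. All three guides could simply be too distant, so inaccessibility would not follow. In human stem cells, this shorter fusion needs a guide over the site and can fail 3 nt away, possibly through weaker RNA binding. Suspect the same in mouse cells, and check:

1. Design two or three unique 28-nt spacers covering the adenosine, including one complementary to −14 to +13, despite ALKBH5's single-strand preference.
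2. Run them beside flanking and non-targeting guides.
3. Measure the site by SELECT ligation and qPCR. If placement is the problem, overlapping guides should give more product, meaning less methylation.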